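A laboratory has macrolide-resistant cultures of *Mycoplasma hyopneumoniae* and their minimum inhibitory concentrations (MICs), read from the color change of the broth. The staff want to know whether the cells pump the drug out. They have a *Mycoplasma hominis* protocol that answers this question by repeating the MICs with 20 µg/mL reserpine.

**Can they copy that dose?**

No. Reserpine at 20 µg/mL itself inhibits *M. hyopneumoniae*. Slower growth delays acid production, which can lower the apparent MIC and mimic blocked efflux.

**What should they use?**

They should start at 5 µg/mL. Because the evidence covers one laboratory lineage, they should confirm that antibiotic-free cultures at this dose match solvent controls in color timing and colony counts, going lower if growth lags.

**Can so little reveal efflux?**

Yes. It can lower some macrolide MICs several hundredfold, although an unchanged MIC does not exclude efflux.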